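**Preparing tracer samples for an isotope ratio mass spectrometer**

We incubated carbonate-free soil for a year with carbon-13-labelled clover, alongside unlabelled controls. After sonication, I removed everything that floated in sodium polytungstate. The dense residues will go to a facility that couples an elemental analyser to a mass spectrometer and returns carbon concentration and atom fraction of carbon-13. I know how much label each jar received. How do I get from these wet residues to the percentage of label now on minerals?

**Best answer:** Send the residues dried but unwashed, and record their weights with the salt still in them.

It is tempting to rinse until the water is salt-free. However, the particles are now saturated with sodium, and it is probably the high salt concentration that keeps them clumped. Diluting it lets organic matter escape into the rinses. Three rounds may remove something like a tenth of all the soil's carbon, though this varies widely among soils. Your tracer budget depends on the amount of carbon, so even a perfect isotope ratio cannot repair that loss.

1. Have the polytungstate powder tested for C and N, as some will stay in every sample. Carbon in it would dilute your label. Use a low-nitrogen grade if you also want nitrogen.
2. Tell the facility about the residue and agree how to run it.
3. Pipette off as much liquid as you can after the last spin.
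4. Move each pellet into a preweighed dish, keeping all the water used to transfer it.
5. Dry at about 50 °C until the mass stops changing, and weigh.
6. Grind the whole cake so the salt is evenly distributed, and store it dry. Handle controls identically and separately.
7. Calculate dense-fraction C (g/kg soil) = reported C (g/kg) × salt-containing mass / dry soil mass fractionated. The salt lowers the concentration and raises the mass by the same factor.
8. Multiply this by the carbon-13 atom fraction of the sample minus that of the control. Divide by the excess carbon-13 added per kilogram of soil, and multiply by 100.
9. Compare carbon and label summed over all fractions with those in unfractionated soil from the same jar.

I cannot say whether fresh label washes out more readily than older carbon. To check, wash a spare replicate and compare it with an unwashed one. If the facility insists on desalting, use minimal, identical washes and measure the loss in that same way.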